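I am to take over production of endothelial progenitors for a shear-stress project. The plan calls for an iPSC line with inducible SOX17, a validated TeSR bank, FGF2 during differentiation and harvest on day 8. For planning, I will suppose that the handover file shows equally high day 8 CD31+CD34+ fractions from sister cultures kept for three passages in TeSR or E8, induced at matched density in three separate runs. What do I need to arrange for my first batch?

My first thought is whether the stocks need a different medium. That matters for H9 cells, which become about 90% CD31+CD34+ under SOX17 and FGF2 after growth in E8 and do worse coming from TeSR. With an unfamiliar line I would switch if it were cheap, or compare the media if a validated bank were at stake.

On my assumption about the file, though, that comparison is already in hand. It concerns this line, with time to adapt, equal densities, repeat runs and my own harvest day. TeSR does just as well, so a new bank would bring me work without extra purity. I can get on with the usual induction.

I will expand the cells in TeSR and call it day 0 when they are at 10% confluence. At that point they go into Advanced DMEM/F12 with 2.5 mM GlutaMAX and 60 μg/mL ascorbic acid. I need fresh medium every day, with 1 μg/mL doxycycline for days 0–3 and 5 μg/mL for days 3–5.

Day 2 is the busy one. I will have iMatrix-511 plates ready, lift the cells with Accutase for 5 minutes at 37°C, and seed them at 18,000 cells/cm² with 5 μM Y-27632. FGF2 starts then at 25 ng/mL and stays until harvest. There is no reason to order extra, because the benefit levels off around that dose. I also must not borrow VEGF or EGF if we run short, as they will not do its job.

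I will book the cytometer for a look on day 5 and the harvest check on day 8. My panel needs CD31 alongside CD34, since cells can show CD34 and VE-cadherin while still lacking CD31. Should a batch disappoint, I will go through SOX17 induction, the replating and the FGF2.

I am keeping the TeSR bank and scheduling the first thaw.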